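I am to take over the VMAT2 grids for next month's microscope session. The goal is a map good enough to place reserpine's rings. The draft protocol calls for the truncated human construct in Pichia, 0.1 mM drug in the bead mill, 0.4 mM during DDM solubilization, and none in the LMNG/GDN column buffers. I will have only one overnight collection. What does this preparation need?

The gap is after the last column. As drafted, I should expect a good map of an unoccupied, lumen-facing transporter. I'll write in 2 hours on ice with 100 µM reserpine, which means 1 µL of 10 mM stock per 100 µL final volume. The purified protein binds without a proton gradient, so I needn't make liposomes.

Should I drop the early drug, then? No, because it brings some VMAT2 together with yeast cytochrome c oxidase, and that is the particle that can get me to about 3 Å. I just mustn't mistake its elution volume for a loaded site or an oligomer. I'll look for the yellow fractions and identify them by gel and mass spectrometry.

Other groups' results are mixed, so I want numbers for my own batch. I'll send both peaks for LC-MS, before and after the new step, with free drug removed and a competitor control to correct for micelles. The lighter peak could hold drug even if the heavy one doesn't.

My overnight slot goes to the twice-dosed oxidase complex.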